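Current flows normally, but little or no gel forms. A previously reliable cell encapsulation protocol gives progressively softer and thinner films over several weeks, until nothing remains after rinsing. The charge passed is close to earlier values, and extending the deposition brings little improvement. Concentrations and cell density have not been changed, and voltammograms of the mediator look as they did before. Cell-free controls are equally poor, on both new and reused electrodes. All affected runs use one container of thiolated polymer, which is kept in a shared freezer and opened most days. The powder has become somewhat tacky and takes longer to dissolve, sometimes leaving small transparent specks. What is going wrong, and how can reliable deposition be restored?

The polymer has most likely oxidized in storage. Opening a cold container condenses water onto the powder, and repeated exposure to moisture and air converts thiols to disulfides. That leaves fewer groups to crosslink at the electrode, and the transparent specks are probably polymer that has already gelled. The current looks normal because it mainly reflects oxidation of the mediator.

Absorbed water may also contribute by lowering the true polymer content of each weighing. A buffer that has drifted acidic is less likely and would not explain the tackiness, but it does slow thiol coupling.

1. Measure the pH of the complete deposition mixture, and remake the buffer if it is off.
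2. Deposit cell-free films from the suspect polymer and an unopened container side by side, using the same buffer, mediator and settings. A good film from fresh material confirms the diagnosis. If both fail, remake all solutions.
3. If no fresh polymer is available, measure free thiols with Ellman's reagent at 412 nm against fresh cysteine standards. A value well below the certificate's indicates deterioration. Drying a weighed portion under vacuum shows how much of the shortfall is simply water.
4. Replace the stock. Let the new container reach room temperature before opening, then divide it into single-use portions, ideally under dry nitrogen or argon. Store them sealed with desiccant at −20 °C, and warm each before opening.
5. Dissolve each portion just before use. Record the thiol content and the thickness of a standard cell-free film for each lot, and repeat the film weekly to catch any decline early.

If replacement will take too long, the old material may be recoverable by reduction with TCEP, followed by thorough dialysis against degassed, mildly acidic water and freeze-drying. Residual reductant prevents gelation, so test the product before adding cells. Drying or filtering alone will not restore lost thiols. Experiments from the period of decline should be flagged, since those gels probably differed in stiffness and cell retention.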